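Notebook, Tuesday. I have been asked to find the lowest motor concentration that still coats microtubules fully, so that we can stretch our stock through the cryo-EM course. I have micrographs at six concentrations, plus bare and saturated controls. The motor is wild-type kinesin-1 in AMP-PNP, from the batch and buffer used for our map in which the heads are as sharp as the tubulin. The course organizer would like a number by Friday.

The usual readout is the 80 Å layer line, whose weakness is that it fades when heads wobble as well as when they are missing. That matters if a mutation or nucleotide change might loosen the bound head. I would then need motor density from real-space averages, backed by co-sedimentation.

Could that apply here? This very protein, in this nucleotide and buffer, resolves as sharply as tubulin, so it binds rigidly. I am only varying how much is added. A fainter line should therefore mean fewer heads, and the layer line will do.

I will exclude damaged microtubules and sum power spectra from equal numbers of segments, matched for defocus and protofilament number. After subtracting background, I will plot the 80 Å intensity against concentration, with the controls marking the floor and ceiling. Intensity goes roughly as occupancy squared, so a quarter of the saturated signal means about half coverage. I will recommend the lowest concentration that reaches the plateau.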